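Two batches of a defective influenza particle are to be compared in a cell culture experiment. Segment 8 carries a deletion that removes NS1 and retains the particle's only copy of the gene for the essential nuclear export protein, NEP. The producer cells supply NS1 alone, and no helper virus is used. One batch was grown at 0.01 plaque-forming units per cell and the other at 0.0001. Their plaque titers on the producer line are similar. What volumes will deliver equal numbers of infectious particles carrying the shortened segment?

A plaque shows that its founder carried every segment needed for growth in those cells. If the cells replace everything a segment provides, particles lacking it also form plaques and can accumulate at very low multiplicity, so titer overstates the useful dose. Here, however, the cells supply no NEP. A particle without segment 8 therefore cannot spread on its own, whatever the production multiplicity. It follows that plaque titer counts infectious carriers of the shortened segment in both batches. Match them as usual, using volume = desired plaque-forming units ÷ titer.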